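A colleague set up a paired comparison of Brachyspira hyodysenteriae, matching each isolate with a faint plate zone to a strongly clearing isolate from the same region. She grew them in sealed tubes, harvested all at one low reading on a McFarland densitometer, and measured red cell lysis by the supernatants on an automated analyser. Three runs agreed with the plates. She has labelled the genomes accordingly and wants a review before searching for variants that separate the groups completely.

The weak labels should stay unresolved until denser cultures have been tested. Strains differ in how haemolysis changes with density, and one that looks weak on agar and in early broth can equal the strong reference later. Pairing and repeated runs cannot expose that, because every tube was sampled early.

1. Choose two harvests from pilot growth curves on the densitometer. The working targets are OD600 0.25 and 0.55, within about 0.05, but her instrument needs its own early and later values.
2. Place the labels on a core-genome tree. Known European weak isolates mostly share a subclade, so retest apparently weak isolates outside it first, together with one member.
3. Grow independent cultures of each candidate to both targets, with a strong reference and a known weak control matched at each.
4. Test the supernatants on washed sheep erythrocytes with sterile broth and detergent controls. Calculate percentage lysis from absorbance as 100 × (sample − broth)/(detergent − broth), diluting supernatants if lysis saturates.
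5. Compare each candidate with the reference separately at each density. Correct for multiple comparisons, and weigh differences against the scatter of the controls.
6. Assign weak only when an isolate is clearly lower at both harvests. One that catches up is strong in capacity and gets a density-dependent flag. The later target is not a validated threshold, so sample again if activity is still climbing. Never relabel from the tree alone, which would make the association circular.
7. Search for variants with and without the flagged isolates. If the weak isolates share a lineage, hits may merely reflect ancestry.

Nobody knows how often isolates catch up, or why. However, they can carry the variants typical of strong isolates, so just one in her weak group could remove a real marker from a search that demands complete separation. Neither label shows whether an isolate causes disease.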